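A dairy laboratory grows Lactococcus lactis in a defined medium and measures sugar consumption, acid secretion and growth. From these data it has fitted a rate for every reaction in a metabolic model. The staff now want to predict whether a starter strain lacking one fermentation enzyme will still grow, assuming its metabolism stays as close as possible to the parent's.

Measurements constrain amounts converted, which the model expresses as coefficient times flux, Sₘᵢvᵢ. Rewriting A → B as 10A → 10B therefore turns a flux of 5 into 0.5 with identical chemistry. That reaction's contribution to a flux distance shrinks tenfold, or a hundredfold if squared, so notation can decide predicted survival.

Yet B is still produced at rate 5. Summing such production gives a scale-independent turnover, tₘ = Σᵢ max(Sₘᵢ, 0)vᵢ, with reversible reactions split into nonnegative directions. Hence minimize Σₘ|tₘ(mutant) − tₘ(parent)| over intracellular metabolites, keeping steady state and bounds, with the missing reaction closed.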